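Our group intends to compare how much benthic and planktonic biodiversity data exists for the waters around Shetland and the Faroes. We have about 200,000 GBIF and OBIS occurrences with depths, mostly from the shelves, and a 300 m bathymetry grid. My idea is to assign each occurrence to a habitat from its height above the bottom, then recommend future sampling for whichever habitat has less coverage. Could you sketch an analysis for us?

Be ready for about half of those occurrences to get no habitat. That is roughly the share of pooled northern European records with depths that lie under their pixel's seafloor, and very few of the remainder come out as benthic. Deleting the failures and reading off the totals would therefore be a poor basis for recommending seabed surveys.

Begin with a random sample, because results vary from lab to lab. Tally known bottom-living taxa and other taxa with and without the pixel filter. If either tally drops sharply, filtering is a major intervention in your data.

Next, remove occurrences reported below 500 m that sit on the shallow side of the 500 m contour. Very few will go, but the pixel test is still needed. Apply it to the rest, allowing for reported depth accuracy, and sort them into planktonic, benthic and below-seafloor groups. Hold the third group out of the comparison, flagged and still in the dataset.

Put the two checks' losses separately beside your habitat totals, and base no sampling recommendation on the filtered benthic count alone.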